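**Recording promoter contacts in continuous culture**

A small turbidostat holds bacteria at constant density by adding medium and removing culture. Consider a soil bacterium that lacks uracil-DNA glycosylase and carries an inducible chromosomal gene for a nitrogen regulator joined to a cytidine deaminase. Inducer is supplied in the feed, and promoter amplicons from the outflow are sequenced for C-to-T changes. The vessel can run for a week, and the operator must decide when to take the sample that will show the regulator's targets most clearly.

The best sampling time has to be measured. Inheritance suggests that edits should keep accumulating, yet their frequency can peak early and then drop across targets under constant induction, probably because less mutated cells outgrow the rest. Continuous dilution gives that competition many generations to act. Freeze samples at 6, 12, 24, 36 and 48 hours, plot editing at several strong and weak known promoters, and analyse the sample at the maximum. About 24 hours is a provisional default from limited evidence, and a turbidostat may have a different optimum.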